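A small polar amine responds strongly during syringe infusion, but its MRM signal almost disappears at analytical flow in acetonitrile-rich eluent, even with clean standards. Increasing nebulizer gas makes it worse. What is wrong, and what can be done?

Suspect that the signal has moved to the acetonitrile adduct, 41 above the protonated molecule, where your MRM misses it. On an unheated probe especially, faster flow and more nebulizer gas can favour the adduct even as total signal rises. This depends on the amine and source, and a source tuned for the syringe may simply ionize or sample poorly at LC flow. To tell which, inject standard through the column at analytical flow and scan Q1 at low and high nebulizer gas.

If the adduct dominates, lower both flows and increase drying and declustering. If it persists, use it as the precursor, which may improve your quantification limit. Choose fragments of the amine itself, since solvent loss is less selective. Adduct yield varies, so fix the source settings, calibrate against a labelled standard's adduct, and validate in matrix at your required limit.

Otherwise, infuse the same concentration at 10 µL/min in the original solvent and then in the actual eluent. Next, tee it into the full LC flow, allowing for dilution.

- If it fails only at full flow, retune there. Step the nebulizer gas down, then adjust probe position, spray voltage and drying heat. With an unheated probe, reduce or split the flow to 50 to 100 µL/min.
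- If it fails in eluent even at low flow, change the chemistry. Use 0.1% formic acid, cut ammonium buffer to 2 to 5 mM, and avoid TFA and triethylamine. Adding acidified water/methanol after the column, at about a quarter of the LC flow, can help without altering retention.
- If fragments dominate Q1, lower the declustering voltage.
- If the teed signal is strong but injections are weak, inject without the column. Recovery then points to adsorption, excessive retention or a coeluting suppressor, so try a gradient to 50% aqueous. If it stays weak, check the injector and try polypropylene vials, since amines stick to glass.

Watch the spray current as you tune. A high or erratic reading suggests discharge, in which case less voltage gives more signal.

If sensitivity is still inadequate, try a heated probe or APCI, move to a PFP column with water/methanol, or derivatize a primary or secondary amine with dansyl chloride for C18.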